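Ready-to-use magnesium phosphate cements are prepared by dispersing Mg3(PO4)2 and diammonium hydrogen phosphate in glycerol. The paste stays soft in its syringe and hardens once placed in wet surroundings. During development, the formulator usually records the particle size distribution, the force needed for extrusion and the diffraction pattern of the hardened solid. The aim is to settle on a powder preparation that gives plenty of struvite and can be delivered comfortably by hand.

Although grinding usually promotes reaction, these pastes should begin with a coarse powder of about 13 µm. Reducing all of it to a few micrometres leaves conversion roughly unchanged and can replace nearly all the struvite with dittarmite. Struvite binds six waters to dittarmite's one, and tight pores and an early crust probably keep water out. Small specimens are not exempt.

Where handling is inadequate, combine three parts coarse powder with one part at 3–4 µm. Mixed sizes can cut injection force substantially, whereas fines alone can raise it. Compare plateau forces at constant salt content and powder loading, and use no more fines than necessary. Repeat the measurement after storage.

Determine the phases by Rietveld analysis after three and seven days of immersion. Divide each weight fraction by its molar mass and express conversion as P/(P + 3R), with P the combined moles of struvite, dittmarite and newberyite, and R the moles of Mg3(PO4)2 remaining.

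Confirm the trend for each formulation, since support is narrow. It should not be extended to coarser powders or water-mixed cements.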